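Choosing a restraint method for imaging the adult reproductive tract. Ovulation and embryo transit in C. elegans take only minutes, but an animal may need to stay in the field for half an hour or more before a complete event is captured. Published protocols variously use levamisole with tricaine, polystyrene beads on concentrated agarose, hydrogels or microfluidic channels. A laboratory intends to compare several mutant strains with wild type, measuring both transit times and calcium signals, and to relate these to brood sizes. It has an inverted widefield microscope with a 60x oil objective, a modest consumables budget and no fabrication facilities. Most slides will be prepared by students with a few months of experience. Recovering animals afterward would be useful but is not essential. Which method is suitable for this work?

Polystyrene beads on agarose pads are the best fit. They are cheap, need no fabrication and allow recovery. They also avoid anesthetics, which can alter muscle activity and calcium signals, and may affect mutants differently from wild type.

Start with 5% agarose in M9, moving toward 10% if animals wander, and cast pads between spacers of fixed thickness. Add about 1 µl of 0.1 µm beads at 2.5% solids and three to five adults, staged 24 hours past L4 at 20°C. Lower a No. 1.5 coverslip without sliding it, then seal with VALAP, which prevents drying and secures it on the inverted stand. For recovery, lift the coverslip gently and add M9.

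Watch in dim transmitted light and begin fluorescence when the proximal oocyte's nuclear envelope breaks down, about five minutes before ovulation. One frame per second at low excitation suits spermathecal calcium. Keep the temperature steady and replace slides within an hour, because ovulation slows without food.

The main weakness is variable compression, which can itself delay transit. Have each student obtain consistent wild-type times first, then mount every genotype, blinded, with wild type in each session. If wild type stalls, try a softer pad and slightly more liquid, then less light. Record failed and unfinished transits too, since excluding them hides the strongest phenotypes. Measure broods on 10 to 15 unmounted siblings per strain, transferred daily, so mounting stress doesn't affect the counts. A mutant may fail transit on the pad yet pass embryos on plates, possibly because crawling helps expel them. If movies and broods disagree, count occupied spermathecae in siblings killed straight off the plate, and if that is normal, describe transit as defective under immobilization.

If students cannot keep animals still enough, fall back on 0.01% levamisole with 0.1% tricaine on 2% agarose. It is more forgiving and permits ovulation, but compare it with beads in wild type and a key mutant, then use one method throughout. Hydrogels are worth the extra optimization if fragile mutants rupture on pads, while microfluidic chips are worth buying mainly for following fed animals over hours.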